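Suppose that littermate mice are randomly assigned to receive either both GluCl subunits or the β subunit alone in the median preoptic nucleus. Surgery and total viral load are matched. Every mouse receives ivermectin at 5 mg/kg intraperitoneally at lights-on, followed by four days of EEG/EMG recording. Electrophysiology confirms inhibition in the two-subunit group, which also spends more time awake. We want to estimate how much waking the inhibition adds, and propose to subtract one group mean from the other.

We can test that proposal by writing down what contributes to each measurement.

1. For a given day and lighting phase, let B be mean waking time after surgery and a vehicle injection. Let D be the change caused by ivermectin independently of the channel, and S the change caused by silencing.

2. Mice with both subunits have an expected waking time of B + D + S after ivermectin. The β subunit alone forms no functional channel, so treated β-only mice have an expected value of B + D.

3. Trouble arises when two-subunit mice are compared only with their own vehicle recordings. That subtraction gives (B + D + S) − B = D + S. At 10 mg/kg intraperitoneally, ivermectin alone can add waking and remove NREM and REM sleep. The neurons could then appear to promote sleep even if S were zero.

4. In the present design, every mouse received the same dose. Random assignment makes B and D equal between groups in expectation, so the proposed subtraction gives (B + D + S) − (B + D) = S. There is no unmatched drug term, and the simple comparison is correct.

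5. Calculate one waking total per mouse for each day's light and dark phases. With group means m₁ and m₂, standard deviations s₁ and s₂, and sizes n₁ and n₂, the estimate is m₁ − m₂. Its standard error is √(s₁²/n₁ + s₂²/n₂).

6. Form a Welch confidence interval, allowing for multiple comparisons if several periods are tested. Repeat for NREM and REM sleep.

The same terms explain the choice of dose, which should keep D near zero while allowing S to appear. That window seems narrow, lying around 5 mg/kg, with 2.5 mg/kg liable to leave sleep unchanged despite functional channels. The evidence is thin, and a new preparation is checked through control sleep recordings and a direct measure of inhibition. Here inhibition is confirmed and exposure is matched, so report the difference in means as planned.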